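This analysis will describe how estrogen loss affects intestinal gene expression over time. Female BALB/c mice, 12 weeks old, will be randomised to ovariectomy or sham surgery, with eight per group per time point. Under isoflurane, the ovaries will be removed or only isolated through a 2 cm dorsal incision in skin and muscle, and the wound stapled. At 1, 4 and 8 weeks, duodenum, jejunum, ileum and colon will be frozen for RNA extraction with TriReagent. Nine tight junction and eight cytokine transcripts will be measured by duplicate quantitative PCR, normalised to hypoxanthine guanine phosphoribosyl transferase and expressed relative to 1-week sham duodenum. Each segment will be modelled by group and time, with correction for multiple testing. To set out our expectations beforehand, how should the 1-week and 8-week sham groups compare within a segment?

My first instinct is that the shams should match, since both groups keep their ovaries. But I am also comparing mice seven days after surgery with mice that have healed. A 2 cm incision through skin and muscle is substantial in a mouse, and isolating the ovaries disturbs the abdominal cavity. Isoflurane clears quickly, but wound inflammation, stress, reduced feeding and altered motility can affect the gut for longer. Although the acute response should have subsided by one week, repair is still under way, and a shift of roughly twofold, plausible for cytokine transcripts, would be enough to matter.

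I also wonder about age, but 13 and 20 weeks are both young adulthood, so I expect it to contribute less.

I would therefore expect the sham groups to differ in some transcripts, most plausibly with higher inflammatory cytokines and altered tight junction expression at one week, settling by eight. The direction may vary by gene and segment. I would treat 1-week sham duodenum purely as a scaling reference and judge estrogen loss against time-matched shams, using the group-by-time interaction. To separate surgical recovery from age, I would add unoperated, age-matched mice at least at 1 and 8 weeks.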